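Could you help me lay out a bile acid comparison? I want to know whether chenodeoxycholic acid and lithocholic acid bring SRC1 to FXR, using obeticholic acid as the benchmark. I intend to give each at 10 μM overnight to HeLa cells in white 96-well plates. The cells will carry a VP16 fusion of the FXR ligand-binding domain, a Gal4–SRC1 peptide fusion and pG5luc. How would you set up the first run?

Build it around a fourth plasmid, encoding RXR fused to neither Gal4 nor VP16. Your three plasmids look sufficient because Gal4 binds the reporter, but they will give a weak obeticholic acid response and nothing for your two test compounds. With RXR cotransfected, all three ligands give a signal at your dose.

Give every well 5 ng of each hybrid and 50 ng pG5luc. Add RXR plasmid to half the plate and the same mass of empty vector to the rest. Try 5 ng first, a guess taken from transactivation assays, and titrate to the smallest amount that works.

Treat both halves with vehicle and each bile acid. Also treat wells containing RXR with empty VP16 in place of VP16–FXR, to see whether the response requires FXR. Inspect vehicle readings alongside fold induction, since a shifted baseline changes the ratio.

Once you see an FXR-dependent response confined to the RXR half, fix that RXR dose for the whole comparison and report your results as recruitment in the presence of RXR.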